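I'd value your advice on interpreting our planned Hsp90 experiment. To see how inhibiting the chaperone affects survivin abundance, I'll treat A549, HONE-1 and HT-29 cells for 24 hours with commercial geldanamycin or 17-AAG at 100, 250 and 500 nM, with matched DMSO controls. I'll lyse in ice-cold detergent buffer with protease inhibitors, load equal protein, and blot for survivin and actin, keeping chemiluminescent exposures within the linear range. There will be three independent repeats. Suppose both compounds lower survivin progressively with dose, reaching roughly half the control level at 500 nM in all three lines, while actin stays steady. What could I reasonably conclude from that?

My first reading would be that inhibiting Hsp90 lowers survivin, as you'd expect if survivin depends on the chaperone. Equal loading, steady actin and linear exposures make a twofold drop believable, provided your three repeats agree.

Could the preparations be failing to block Hsp90, with the response coming from something else? Degraded or underconcentrated stocks would give a weak or absent effect, so they wouldn't explain a graded fall. You'd need two separate commercial preparations both to have lost their normal activity and to have gained another that lowers survivin at similar doses in three lines. That's very unlikely, and the matched DMSO accounts for the solvent. Besides, 100 to 500 nM for 24 hours is an ordinary working range for these drugs.

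So I'd keep the first reading. You could reasonably conclude that both Hsp90 inhibitors reduce survivin protein dose-dependently in A549, HONE-1 and HT-29 cells, by about half at 500 nM. That supports a role for Hsp90 activity, direct or indirect, in maintaining survivin abundance.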